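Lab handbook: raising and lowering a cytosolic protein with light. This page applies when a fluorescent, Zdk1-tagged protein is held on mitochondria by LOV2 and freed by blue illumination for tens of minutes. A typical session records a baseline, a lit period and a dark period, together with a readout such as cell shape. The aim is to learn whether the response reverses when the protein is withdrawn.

Turning off the light does not ensure withdrawal. Although LOV2 reverts in tens of seconds, cargo returns only if it can move and find accessible anchors.

1. For reversal, use an anchor with moxBFP between coiled-coil linkers, placed between TOM20 and LOV2. The plain fusion releases well and suits one-way experiments, but it tends to aggregate and can recapture poorly. Save the moxBFP image for the end, because its excitation triggers release.

2. Collect at least two cells for each one you need. After long illumination, expect to lose about half even with the better anchor.

3. Pilot the exact exposure. Our guidance comes from GEF-H1 in a single cell line, with no measured benefit for the redesign and no separation of cargo, expression and exposure effects. Short pulses or other proteins may reverse readily, and any anchor that recaptures fully in your pilot can stay.

4. Keep the light low and the recovery long. Start with about 3 µW near 427 nm for 30 minutes, reduce it in three steps across 10 minutes, and finish with 33 minutes of darkness. Adjust power against observed release, since microscopes differ.

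5. Take the minimum epifluorescence intensity in a region without nucleus or dense mitochondria, and correct for bleaching. This limits contamination from bound cargo and keeps fading from passing as recovery. TIRF intensities can be too variable to combine across sessions.

6. Score each cell with R = (F_lit − F_end)/(F_lit − F_base), where base is before light, lit is full release and end is after darkness. Values near one indicate recovery, but also confirm mitochondrial relocalization and check for aggregates. Let both rate and plateau vary in fits, because the signal may settle above baseline.

7. Interpret downstream reversal only in cells that took the cargo back, and state the number excluded. Stranded cargo mimics biological memory, and a pooled mean makes mixed outcomes look like uniform partial recovery.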